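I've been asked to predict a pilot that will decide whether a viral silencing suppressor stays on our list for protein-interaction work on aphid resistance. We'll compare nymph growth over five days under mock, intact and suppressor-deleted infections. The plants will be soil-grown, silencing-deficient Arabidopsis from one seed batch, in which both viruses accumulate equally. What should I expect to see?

Most people would worry that the deletion virus is simply scarcer, but the equal titers dispose of that. What bothers me is that we remove a part under altered conditions and measure only the end product. Those conditions could let something else sustain it, making the part seem expendable. I think of non-replicating HIV particles, which make DNA without their usual core stabiliser when only lightly permeabilized, possibly because remaining membrane holds the core together.

Our end product is a small aphid, and I can get one by putting it off its food or by poisoning it. In the one ecotype and clone for which this is known, normal infection deters. On silencing-deficient plants, intact virus seems toxic instead, perhaps because the suppressor has fewer small RNAs to bind and is freer to act elsewhere, and the deletion virus deters. So I expect poor growth under both, and we could strike an active protein off the list.

I won't let matching weights clear the gene or certify the host. I'll repeat all three treatments on wild type, and record feeding electrically for 12 hours from about 15 adults each. At least 24 weighed nymphs per treatment will move to healthy wild type, for comparison with transferred mocks. Eating less and recovering will count as deterrence, and eating normally or more without recovering as toxicity. If the deletion virus matches normal infection and intact virus turns toxic only in the mutant, I'll report a latent suppressor activity that doesn't explain ordinary resistance.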